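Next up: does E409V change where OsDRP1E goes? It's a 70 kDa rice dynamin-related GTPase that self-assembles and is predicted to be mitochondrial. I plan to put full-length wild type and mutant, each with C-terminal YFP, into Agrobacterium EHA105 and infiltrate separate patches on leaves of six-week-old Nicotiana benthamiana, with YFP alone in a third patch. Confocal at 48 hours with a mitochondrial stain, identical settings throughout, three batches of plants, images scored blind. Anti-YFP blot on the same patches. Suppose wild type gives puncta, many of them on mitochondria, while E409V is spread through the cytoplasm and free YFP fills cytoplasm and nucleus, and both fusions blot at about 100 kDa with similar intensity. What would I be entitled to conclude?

I could conclude that E409V changes the localization of OsDRP1E-YFP in N. benthamiana leaf cells, from puncta that are often associated with mitochondria to a diffuse cytoplasmic distribution. Glutamate 409 is therefore important for the normal punctate pattern in this system.

Could the C-terminal YFP be interfering with targeting? It would matter if the tag prevented the protein from reaching its destination, or if it differed between the constructs. Here the same tag sits in the same position on both, and tagged wild type still forms puncta on mitochondria, as predicted. The tag is evidently compatible with that localization, and the only difference between the fusions is one residue, well away from the junction. Tag position does not explain the contrast.

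The blot supports the comparison. A 70 kDa protein plus roughly 27 kDa of YFP should run near 100 kDa, as both do, so the diffuse signal comes from intact mutant fusion. Similar band intensities argue against the wild type forming puncta simply because there is more of it. Free YFP shows that the fluorophore alone neither clusters nor collects on mitochondria, and its entry into the nucleus fits its small size, whereas the much larger mutant fusion remains cytoplasmic. Identical settings, blind scoring and three batches of plants make imaging bias or an odd leaf unlikely.

Since dynamin-related proteins form puncta by assembling on membranes, impaired self-assembly is a sensible explanation. The images do not separate that from impaired membrane or partner binding, so the mechanism stays a hypothesis.

For the write-up, I would say that wild-type OsDRP1E-YFP forms puncta, many of them at mitochondria, and that E409V abolishes this pattern and leaves the protein dispersed in the cytoplasm without appreciably changing its abundance.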